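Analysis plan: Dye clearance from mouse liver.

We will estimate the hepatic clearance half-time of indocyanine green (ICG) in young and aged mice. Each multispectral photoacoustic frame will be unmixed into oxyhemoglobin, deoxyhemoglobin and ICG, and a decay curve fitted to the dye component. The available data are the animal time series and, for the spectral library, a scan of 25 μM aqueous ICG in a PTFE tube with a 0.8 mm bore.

The usual practice is to load the tube spectrum straight into the library, but it may describe dye attached to plastic. On PTFE, aqueous ICG adsorbs and probably aggregates, which evens out its bands and moves its maximum about 20 nm upward. A misshapen reference can exchange signal between ICG and hemoglobin and bias half-times.

We will therefore qualify the reference before fitting.

1. We will record cuvette spectra of ICG and absorbance-matched copper and nickel sulfate, then image all three with a water blank in identical, equally lit tubes.
2. We will examine cross-sections first. An annulus unique to ICG will indicate adsorption.
3. Blank-subtracted means S, covering lumen and wall, will be calibrated as P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance. Nickel will provide the independent check.
4. An annular, shifted ICG reference will be rejected.

We will then try a serum-like medium or different tubing. Neither remedy is established, so acceptance requires a filled disc and agreement with that solution's own cuvette curve. An 800 nm peak is insufficient, since both albumin binding and wall binding produce one.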